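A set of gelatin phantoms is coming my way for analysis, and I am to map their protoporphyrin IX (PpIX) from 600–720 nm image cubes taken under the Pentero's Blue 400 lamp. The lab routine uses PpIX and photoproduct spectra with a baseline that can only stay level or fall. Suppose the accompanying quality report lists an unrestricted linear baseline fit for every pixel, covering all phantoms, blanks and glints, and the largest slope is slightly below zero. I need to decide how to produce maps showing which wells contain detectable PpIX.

The background in filtered-lamp images does not have to follow autofluorescence downhill, and on the Pentero it sometimes rises between 600 and 720 nm. That is why I would normally let the slope take either sign. Where the background climbs, a level-or-falling baseline fits poorly and probably takes something off a weak PpIX estimate.

Here, though, the largest slope in the report is negative. Those fits were unrestricted, and they cover every pixel I will analyze, glints and blanks included. Whatever might tilt a spectrum upward in other sessions, it has not produced a rising background in this set. The lab's constraint will never come into play, so rewriting the routine would gain me nothing.

I still need a detection call for each pixel. The covariance s²(AᵀA)⁻¹, from the residual variance s² and design matrix A, gives me the 99.99% confidence half-width h for the PpIX amplitude a. I will run the lab routine with its baseline unchanged and show the wells at opacity 1 − h/a wherever a exceeds h, leaving the rest clear.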